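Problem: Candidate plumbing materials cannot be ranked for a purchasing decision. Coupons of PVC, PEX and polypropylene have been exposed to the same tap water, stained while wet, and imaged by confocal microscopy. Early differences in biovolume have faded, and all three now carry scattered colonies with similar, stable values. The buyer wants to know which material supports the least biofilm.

Most people first image more fields to tighten the error bars. That cannot remove a bias present in every stack. Large colonies may stain only on their outsides, even in thin, patchy films, so the most heavily colonized material can lose the most signal and appear to tie.

Open XZ and YZ sections through the largest colonies for every material and date, looking for bright shells around dark centers.

At subsequent samplings, reserve part of each imaged coupon before staining. Sonicate it for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool. Count cells by flow cytometry, and obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from the total. Convert both using concentration × pooled volume ÷ sampled area.

Where colonies are hollow, rank materials by these measurements, after checking that the recovered cells are well dispersed. Report biovolume both as measured and with outlines filled slice by slice. Filling is unvalidated and may include true cavities, so compare it with your counts. No fixed multiplier will repair the old values.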